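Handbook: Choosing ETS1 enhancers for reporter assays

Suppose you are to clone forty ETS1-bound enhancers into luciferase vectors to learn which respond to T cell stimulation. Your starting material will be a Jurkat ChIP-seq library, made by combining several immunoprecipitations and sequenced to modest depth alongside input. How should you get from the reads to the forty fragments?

The usual approach is to pick any distal peaks with a false discovery rate below 1%, but that admits many doubtful sites. In such data, roughly a quarter of significant ETS1 peaks miss DNase-sensitive regions. These are almost all distal and largely fail ChIP-qPCR.

1. Download a primary CD4+ T cell DNase map and intersect it with each peak's best 250 bp. Overlapping peaks mostly validate.
2. Compare distal peak scores inside and outside the map. The outsiders are probably mostly false calls, but a higher cutoff might remove them equally well.
3. Assay about ten distal outsiders spanning their score range, plus ten score-matched distal insiders, by qPCR in two new ChIPs. Matching separates accessibility from strength and position.
4. Pass sites whose mean input-normalized enrichment is at least twice the mean of two negative regions, which define background.
5. Let the pattern set the cloning list. If passing tracks score in both groups, or both mostly fail, raise the cutoff. If outsiders often pass at any score, replace the map or treat it as annotation. If only insiders pass, clone from the overlapping peaks.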